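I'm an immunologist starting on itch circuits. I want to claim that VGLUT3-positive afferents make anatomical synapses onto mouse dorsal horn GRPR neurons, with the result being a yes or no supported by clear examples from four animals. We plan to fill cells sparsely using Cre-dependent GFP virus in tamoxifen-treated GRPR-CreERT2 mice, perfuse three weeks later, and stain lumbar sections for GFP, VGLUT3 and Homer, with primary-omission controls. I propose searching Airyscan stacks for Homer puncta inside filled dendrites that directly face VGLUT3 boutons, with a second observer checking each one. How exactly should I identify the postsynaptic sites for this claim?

The claim is that these synapses exist, so I need convincing examples and can tolerate missing some. Homer marks most excitatory postsynaptic sites in the dorsal horn and can be stained without the protease treatment that often helps expose PSD-95 or receptor subunits. That suits a GFP fill. Incomplete labeling would weaken a negative answer, but would not undermine clear positives.

Could a punctum belong to a neighboring cell? VGLUT3 afferent terminals can contact several dendrites packed closely around them, so this is possible, especially along the optical axis. Sparse filling, Airyscan resolution and the requirement that Homer lie inside the GFP profile make that risk small when judged in three dimensions. Omitting primaries tests only secondary binding and background, but the characteristic VGLUT3 band and punctate Homer pattern offer reassurance about the primaries.

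Are the boutons really afferent? VGLUT3 also occurs in some descending axons and transiently in developing spinal neurons. However, this is protein staining in mature tissue, where the dense plexus in inner lamina II comes predominantly from low-threshold C fibers. Examples within that plexus can reasonably be attributed to afferents.

I am fairly confident that the proposed Homer method is right, and I would go ahead. Define a postsynaptic site as a discrete Homer punctum within a GFP spine or shaft, directly facing a VGLUT3 bouton in that plexus. Judge it in consecutive optical sections and orthogonal views, since projections create false contacts. Examples confirmed by the second observer in all four animals would support a yes.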